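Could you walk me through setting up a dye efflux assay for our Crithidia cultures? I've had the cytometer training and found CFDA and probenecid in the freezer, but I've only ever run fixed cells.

You'll load the cells with CFDA, which they convert to fluorescent carboxyfluorescein, then see whether probenecid slows its loss. Check that the vial isn't CFDA-SE, which binds proteins and stays put.

Wash mid-log cells and resuspend at 10 million/mL in HEPES-buffered saline with 5 mM glucose. Leave out serum, which cleaves the dye. Save some unstained cells, then load the rest with 5 µM CFDA for 30 minutes in the dark at growth temperature, usually 27 °C.

Wash twice in ice-cold buffer and take a time-zero sample. Split the rest into vehicle and 2.5 mM probenecid at 27 °C, plus vehicle on ice. Check the pH if your probenecid was dissolved in NaOH. Sample at 15, 30, 60 and 120 minutes into cold buffer and read promptly, since live cells resume pumping as they warm.

Add propidium iodide at 1 µg/mL, using heat-killed cells to set the dead gate. Use log scatter, keep time zero on scale in the FITC channel, and record the median of 10,000 live singlets. Clear unfixed samples with your facility beforehand.

Warm vehicle cells should dim while the others stay brighter, so use the time with the widest gap in future. If nothing dims, extend the incubation. If probenecid makes no difference, try 5 and 7.5 mM, included during loading, or MK-571 titrated up from 25 µM. If the gap stays small, compare 30 minutes of efflux at 27, 32 and 37 °C, since export may be faster above growth temperature. Crithidia may not tolerate the heat, so check viability in each tube.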